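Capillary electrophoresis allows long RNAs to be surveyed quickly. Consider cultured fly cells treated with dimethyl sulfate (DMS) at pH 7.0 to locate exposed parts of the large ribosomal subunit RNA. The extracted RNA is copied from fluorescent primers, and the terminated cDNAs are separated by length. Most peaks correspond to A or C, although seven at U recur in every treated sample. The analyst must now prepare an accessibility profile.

Retain U peaks that reproducibly exceed the untreated trace, masking them only in folding input. They may mark pseudouridine, which sequences as U but seems more reactive toward DMS. Deleting them loses that clue, while invoking unusual folding overstates the evidence.

Support for this association is limited and mixed, so test each site. Treat DMS-free RNA with the carbodiimide CMCT, strip ordinary G and U adducts with alkali, and repeat the extension beside a control lacking CMCT. A surviving CMCT-dependent peak indicates probable pseudouridine. Until then, report possible pseudouridine, with local environment as the alternative.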